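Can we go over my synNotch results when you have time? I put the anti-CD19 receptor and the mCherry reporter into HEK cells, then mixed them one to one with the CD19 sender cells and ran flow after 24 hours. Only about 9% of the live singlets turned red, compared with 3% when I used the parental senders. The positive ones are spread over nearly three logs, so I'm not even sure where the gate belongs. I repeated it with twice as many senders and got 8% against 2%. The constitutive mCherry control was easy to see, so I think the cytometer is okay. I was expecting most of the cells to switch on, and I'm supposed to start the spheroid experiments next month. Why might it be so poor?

My best bet is that the receptor works, but most cells you're counting can't respond. Live singlets include the senders, so at one to one, your 9% is roughly 18% of the HEK receivers. With twice the senders, 8% is roughly 24%. If you transfected transiently, only some receivers got both plasmids, and variable copy number would explain the three-log spread.

Next time, label the senders with CellTrace Violet and exclude them. Stain for the receptor's surface tag, usually myc, and gate on the reporter's constitutive marker if it has one, choosing compatible colours. Otherwise, cotransfect a little GFP. Set the mCherry gate at the 99th percentile of reporter-only cells, and compare both percentage and median intensity between senders.

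Your background also matters, since induction is only three- to fourfold. Red reporter-only cells indicate promoter leak, so use less reporter. Background that appears with the receptor suggests overexpression, so try three- and tenfold less receptor DNA.

If properly gated cells still respond poorly, stain the senders for CD19, plate densely enough to ensure contact, and read at 48 hours.

For the spheroids, I'd start making stable receivers now, by lentivirus or piggyBac. Sort receptor-positive, mCherry-negative cells and test that pool before redesigning anything, since adjusting DNA amounts won't remove the copy number variation that may make a transient circuit look poor. Keep single clones as a fallback. Clones often switch more cleanly, but allow four to six weeks.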